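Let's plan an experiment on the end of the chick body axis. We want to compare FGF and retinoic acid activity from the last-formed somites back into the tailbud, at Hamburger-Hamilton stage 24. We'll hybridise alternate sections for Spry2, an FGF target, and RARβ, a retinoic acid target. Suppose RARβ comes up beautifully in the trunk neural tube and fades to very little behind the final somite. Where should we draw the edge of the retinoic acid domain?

You can't draw it from that slide. At this stage the chick tailbud stains weakly for RARβ even though retinoic acid is signalling there. A second target, Crabp2, gives a clear pattern in the same tissue. Block the receptors or block synthesis, and that pattern weakens in most specimens. Add retinoic acid, and it strengthens.

Now, you'll want to point to that beautiful neural tube. It tells you that your probe works. It doesn't tell you how sensitively the gene reports in the tailbud, so an edge drawn where RARβ fades would leave out responding tissue.

So add a series of sections for Crabp2, and lay those beside your Spry2 series. Expect staining in the mesoderm progenitors. By stage 24 you'll also see it in the neural part of the chordoneural hinge, where neural tube and notochord end, although that particular patch isn't established as depending on retinoic acid. Compare positions, because darkness won't give you a concentration. Keep RARβ for the trunk neural tube, and draw your tailbud domain from Crabp2.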